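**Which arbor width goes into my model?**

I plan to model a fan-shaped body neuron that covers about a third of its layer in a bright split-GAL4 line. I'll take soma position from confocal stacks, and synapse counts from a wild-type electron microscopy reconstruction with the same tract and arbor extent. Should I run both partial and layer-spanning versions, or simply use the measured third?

**Best answer**

A partial shape seen through a genetic label does invite a question, because a tool expressed in a growing cell can alter it. A split-GAL4 line can apparently truncate arbors, possibly through toxicity, and further bright examples would only repeat the error.

For that to explain your shape, though, the arbor would have to be wider in flies lacking the driver. Your wild-type reconstruction has the same extent, which is exactly the independent confirmation that partial coverage needs.

Simply use the measured third. Express it as arbor width divided by layer width, cite both sources, and skip the layer-spanning version.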